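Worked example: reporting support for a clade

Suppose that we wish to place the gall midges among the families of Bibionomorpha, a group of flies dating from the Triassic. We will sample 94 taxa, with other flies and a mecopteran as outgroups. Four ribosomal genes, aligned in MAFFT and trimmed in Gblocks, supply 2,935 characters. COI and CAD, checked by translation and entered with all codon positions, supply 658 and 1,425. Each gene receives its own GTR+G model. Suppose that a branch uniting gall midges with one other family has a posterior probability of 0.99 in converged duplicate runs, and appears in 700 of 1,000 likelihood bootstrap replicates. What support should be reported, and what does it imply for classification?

The two figures measure different things. The posterior is the probability of the branch given the model, priors and alignment, while the bootstrap measures how consistently resampled characters recover it. A pairing of 0.99 with 70% is common on short, deep branches. Convergence shows that the sampling worked, but does not validate the model.

Keeping all codon positions adds about 690 third-position sites, 14% of the 5,018 characters, and many will be saturated over this timescale. The gamma model assigns such sites high rates, so they mostly contribute little to deep branches. To create this clade, they would need a shared bias, such as similar AT enrichment in both families, strong enough to outweigh the slower sites. Partitioning by gene does not correct that bias, but dense sampling and the ribosomal majority limit its likely influence, and nothing given indicates it. A rerun with third positions removed would test it directly.

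Preparing the ribosomal data also has side effects. MAFFT can align variable loops according to its guide tree, while Gblocks removes most such regions along with some real signal. The conserved remainder includes paired stem sites that the model treats as independent, which can overstate support somewhat. These effects argue against treating 0.99 as near certainty, but give no particular reason to reject the branch.

Both values should be reported, as posterior probability 0.99 and likelihood bootstrap 70%, with the models and inclusion of all codon positions stated. The clade has strong Bayesian but only moderate bootstrap support, and is the best current hypothesis for the sister group of gall midges among the sampled families. It justifies provisional placement beside that family. Merging families or naming a new higher taxon should await corroboration from morphology or independent genes.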